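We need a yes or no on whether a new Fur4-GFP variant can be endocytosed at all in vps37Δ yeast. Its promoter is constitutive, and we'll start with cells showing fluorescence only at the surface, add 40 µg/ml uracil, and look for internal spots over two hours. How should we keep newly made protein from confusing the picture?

Stopping synthesis with a drug can also reroute the protein already present, which matters whenever the answer depends on the affected route. Cycloheximide, the standard choice, prevents detectable Fur4 recycling in vps37Δ. Anyone measuring that return needs promoter shutoff instead.

Your variant may be held inside too, but it has to get there first. Blocking the way back cannot create internal spots from protein that never left the surface, nor hide protein that did, so your yes or no is unaffected.

Use an ordinary chase. Add 0.1 mg/ml cycloheximide with the uracil, image at intervals, and score movement from the rim into internal compartments as endocytosis.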